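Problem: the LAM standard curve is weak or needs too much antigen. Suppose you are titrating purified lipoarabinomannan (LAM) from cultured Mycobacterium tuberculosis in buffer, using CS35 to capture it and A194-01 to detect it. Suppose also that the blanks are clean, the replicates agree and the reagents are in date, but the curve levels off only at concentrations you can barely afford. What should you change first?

The usual response is to add more antibody or develop for longer, which can raise background and leaves the antigen as it was. Native LAM is itself a handicap here. After deacylation with base, about 8- to 10-fold less will saturate this pair.

My bet is that esters are hiding the epitopes, as succinate sits on something like a third to a half of the arabinan ends that CS35 recognizes. I have a lesser suspicion that stripping the anchor's fatty acids helps by breaking up clumps.

1. Divide some LAM in two. Put one portion in 0.25 N NaOH, and carry the other through the same handling without base. I would give it two hours at 37 °C as a first try.
2. Neutralize and desalt. Measure carbohydrate in each portion and equalize them, or losses during cleanup will skew the result.
3. Coat a plate with CS35 at 10 µg/mL in PBS, leave it overnight at 4 °C, and block with 1% BSA for an hour.
4. Dilute each portion twofold in PBS from 12.5 ng/mL, and incubate on the plate for 90 minutes at room temperature.
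5. Add biotinylated A194-01 at 250 ng/mL, then streptavidin-HRP for 25 minutes, then TMB, washing before each.
6. If the treated curve has not moved, revisit recovery and take an HSQC spectrum. The acylated arabinose cross peak near 4.85 ppm (¹H) and 79.2 ppm (¹³C) should be absent.

Do not shorten the test by coating the LAM straight onto polystyrene. The CS35 signal drops sharply after treatment in that format, and you could throw away a good preparation. I suspect LAM just sticks badly without its fatty acids.

Reserve some native stock for direct coating or for antibodies that need its esters or fatty acids. For this sandwich in buffer, switch to deacylated LAM.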